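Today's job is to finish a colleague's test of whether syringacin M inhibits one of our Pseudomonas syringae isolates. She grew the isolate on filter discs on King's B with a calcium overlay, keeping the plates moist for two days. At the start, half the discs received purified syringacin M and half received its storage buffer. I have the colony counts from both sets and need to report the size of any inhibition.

Would these discs have needed drying? That matters when living producers supply syringacin M, because even after induction the protein probably stays inside them. Drying the mixed culture frees it, and suppression follows during regrowth.

Here, though, she added purified protein, so it was already outside any cell and able to reach its target. The moist assay is appropriate. I will calculate log10(CFU with buffer / CFU with syringacin M) for each replicate and report the mean with its uncertainty, reading a clearly positive value as inhibition.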